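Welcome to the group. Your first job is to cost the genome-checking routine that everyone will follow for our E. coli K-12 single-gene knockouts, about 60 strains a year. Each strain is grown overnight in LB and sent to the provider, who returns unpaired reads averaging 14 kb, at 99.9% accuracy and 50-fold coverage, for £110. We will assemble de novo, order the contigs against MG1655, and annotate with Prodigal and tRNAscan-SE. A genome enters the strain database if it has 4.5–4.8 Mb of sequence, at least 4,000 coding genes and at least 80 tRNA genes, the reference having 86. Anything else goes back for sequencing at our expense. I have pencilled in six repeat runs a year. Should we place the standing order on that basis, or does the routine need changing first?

My first worry is that a perfectly good genome could fail the tRNA threshold. K-12 has seven nearly identical rRNA operons, which between them carry 14 tRNA genes, so an assembler that collapsed them could easily lose more than the six we can spare. But the assembler will be working with reads averaging 14 kb, against operons of about 5 to 6 kb. At 50-fold coverage, many reads will cross each operon and anchor in unique sequence on both sides. The insertion sequences and tandem tRNA clusters are shorter still. I therefore expect a closed chromosome or something close to it, and the lack of pairing costs us nothing.

Could sequencing errors spoil the gene count? Prodigal would split genes at frameshifts, but it sees the consensus, and 50 reads at 99.9% accuracy should leave very few. It should find roughly 4,300 genes, comfortably above 4,000. Nor should the culture cause trouble, since cells grown overnight in LB have largely finished replicating and will give fairly even coverage from origin to terminus.

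Next I wonder whether the knockouts themselves could fall outside the limits. Removing a typical 1 kb gene, with or without adding a resistance cassette, barely moves a 4.6 Mb genome, and even a tRNA knockout would leave 85. That also means the unmodified parent would pass, so these thresholds establish assembly quality without establishing genotype. The alignment to MG1655 will already exist, so looking at the target locus is free.

That leaves ordinary failures such as poor DNA or contamination, for which six repeats in 60 seems a reasonable allowance, though it is only an estimate. I am confident the routine is sound. I would place the standing order for 66 runs at £110, or £7,260 a year, and have each person confirm the intended deletion in the alignment when entering a strain.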